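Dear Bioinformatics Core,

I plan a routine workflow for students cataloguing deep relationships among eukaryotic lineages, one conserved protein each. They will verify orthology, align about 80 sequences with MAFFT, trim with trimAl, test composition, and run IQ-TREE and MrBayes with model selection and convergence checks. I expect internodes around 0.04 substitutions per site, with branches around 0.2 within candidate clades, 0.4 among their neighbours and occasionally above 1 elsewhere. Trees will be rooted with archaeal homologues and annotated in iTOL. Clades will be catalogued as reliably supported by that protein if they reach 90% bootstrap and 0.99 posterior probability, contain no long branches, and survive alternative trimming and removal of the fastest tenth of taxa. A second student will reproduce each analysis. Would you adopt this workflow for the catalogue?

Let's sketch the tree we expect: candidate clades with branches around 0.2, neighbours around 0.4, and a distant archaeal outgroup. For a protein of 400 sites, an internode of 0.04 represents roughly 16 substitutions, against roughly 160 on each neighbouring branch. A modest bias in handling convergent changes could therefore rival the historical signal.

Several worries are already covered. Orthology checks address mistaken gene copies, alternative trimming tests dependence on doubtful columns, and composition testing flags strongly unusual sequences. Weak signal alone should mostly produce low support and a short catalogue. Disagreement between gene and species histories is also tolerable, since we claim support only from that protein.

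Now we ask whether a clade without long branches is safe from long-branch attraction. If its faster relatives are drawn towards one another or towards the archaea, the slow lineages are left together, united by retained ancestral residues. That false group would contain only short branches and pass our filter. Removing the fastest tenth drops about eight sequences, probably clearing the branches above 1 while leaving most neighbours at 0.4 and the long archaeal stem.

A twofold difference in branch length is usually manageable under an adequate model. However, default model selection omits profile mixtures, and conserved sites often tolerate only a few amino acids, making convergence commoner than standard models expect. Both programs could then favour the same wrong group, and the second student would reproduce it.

A richer model might reduce that bias, but we could not tell whether it had removed it. The more direct question is whether slowness alone predicts who belongs to the clade. With members at 0.2 and neighbours at 0.4, it may well do so.

The smallest useful check needs only the alignment, so it does not depend on the suspect tree. At columns invariant in all but one sequence, count each sequence's unique substitutions and rank the taxa. Then recount with the most divergent lineages removed and only the slowest member of each remaining lineage kept, because extreme sequences mask moderate ones and close relatives hide each other's changes.

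I would adopt the workflow only with this ranking added. If a clade's members consistently have the fewest unique substitutions, students should record it as indistinguishable from artefact, whatever its support. That does not make it false, since slow lineages can be true relatives. If membership cuts across the ranking and the clade passes your other filters, they can accept it provisionally.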